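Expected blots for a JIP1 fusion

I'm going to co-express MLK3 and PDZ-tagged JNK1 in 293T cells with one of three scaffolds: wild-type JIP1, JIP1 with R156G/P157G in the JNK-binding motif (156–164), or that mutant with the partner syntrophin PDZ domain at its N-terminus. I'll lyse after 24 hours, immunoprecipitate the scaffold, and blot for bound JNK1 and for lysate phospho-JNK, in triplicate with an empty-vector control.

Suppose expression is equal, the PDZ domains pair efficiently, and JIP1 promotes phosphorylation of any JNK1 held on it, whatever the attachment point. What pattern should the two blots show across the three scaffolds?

I start with how much JNK1 each scaffold can hold. Overexpressed proteins might reach roughly micromolar concentrations, and the native JIP1 motif binds JNK at around micromolar affinity or tighter, so wild-type occupancy should be substantial. Efficient PDZ pairing should give substantial occupancy too.

Could the seven remaining motif residues distort the comparison? They retain hydrophobic contacts, but the substitutions remove key arginine and proline contacts. If affinity falls roughly a hundredfold, occupancy drops from around half to a percent or so. The remnant would need near-native binding to erase the contrast. It might touch JNK1 once tethered, but it is the same sequence in both mutant scaffolds, and I am given that held JNK1 gets phosphorylated. The difference between those two still reflects the PDZ tether.

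I also wonder about saturation, since MLK3 activates JNK without added scaffold and has many hours to work. It would have to phosphorylate nearly all the JNK1 to hide the enhancement. With phosphatases continually opposing it, I expect a raised baseline rather than a ceiling, and the empty-vector lane will show that baseline.

So I expect the immunoprecipitate to show clear JNK1 with wild-type JIP1, little or none with R156G/P157G, and restored JNK1 with the PDZ-fused mutant. Lysate phospho-JNK, read at the larger tagged-JNK1 band, should follow the same pattern: high, near the empty-vector level, and high again. The rescue needn't match wild type exactly, particularly in the pull-down, where the two complexes may survive washing differently.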